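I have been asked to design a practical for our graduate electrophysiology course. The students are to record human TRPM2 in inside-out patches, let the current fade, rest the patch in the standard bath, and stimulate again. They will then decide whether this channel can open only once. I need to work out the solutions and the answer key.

Human TRPM2 stays inactivated in EGTA, but can partly recover in 10 mM CDTA lacking ligands and Mg²⁺, probably by shedding bound Ca²⁺. I have only an example trace to go on, with no figure for the amount, so I must rehearse this. I'll retest separate patches after matched Mg²⁺-free washes in EGTA, plain CDTA, and CDTA loaded to 1 nM free Ca²⁺. Returning channels seem to fade much faster, so I won't present them as reset. My key will accept "no recovery in EGTA" and reject "can never reopen" on EGTA evidence alone.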